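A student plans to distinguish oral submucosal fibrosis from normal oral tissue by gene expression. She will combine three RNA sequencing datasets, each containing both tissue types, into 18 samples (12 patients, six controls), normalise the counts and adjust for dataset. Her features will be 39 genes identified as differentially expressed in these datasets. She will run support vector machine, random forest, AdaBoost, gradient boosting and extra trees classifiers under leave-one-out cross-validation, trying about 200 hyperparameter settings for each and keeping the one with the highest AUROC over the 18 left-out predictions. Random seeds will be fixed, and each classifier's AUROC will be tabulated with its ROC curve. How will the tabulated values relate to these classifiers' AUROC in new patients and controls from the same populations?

I first want to know whether each left-out sample is really unseen. The 39 genes were identified in these same datasets, so its label has already helped to choose the features used to predict it. With thousands of candidate genes and only 18 samples, some will separate the groups by chance, and cross-validation afterwards cannot expose that. This can produce excellent AUROCs even from noise.

Then I look at the tuning. She keeps the best of about 200 settings, judged on the very predictions she reports. There are only 72 patient-control pairs, so reordering seven moves AUROC by about 0.1. The settings are correlated, but there is still ample room to pick a lucky one. Fixed seeds only make that luck repeatable.

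Could anything offset this? Pooling leave-one-out predictions can depress AUROC, because removing a sample shifts the training balance against its class. But I doubt that would outweigh two rounds of selection, especially when tuning favours settings that suffer least from it. Fibrosis may also alter expression so strongly that true performance is high, leaving little room for inflation, but this table cannot show that.

So I expect the tabulated values to overestimate AUROC in new people, probably sitting at or near 1, with an unreliable ranking of classifiers. I would repeat gene selection and tuning inside each outer training fold, learning preprocessing there too, and also try holding out each dataset in turn. Those estimates will still be imprecise, so the final, frozen model needs an independent cohort.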